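Morpholinos are used to make cells skip a chosen segment of RNA. In flat cultures they act within days, but in mature lab-grown retina their effect can climb for weeks, possibly because entry is slow. An early harvest undervalues them.

Phage selection enriches binding proteins through repeated capture and regrowth. Sugar binders can gain so little each round that rare ones remain unseen after the customary three. In both methods, stopping when faster cases would be finished makes unfinished progress resemble failure.

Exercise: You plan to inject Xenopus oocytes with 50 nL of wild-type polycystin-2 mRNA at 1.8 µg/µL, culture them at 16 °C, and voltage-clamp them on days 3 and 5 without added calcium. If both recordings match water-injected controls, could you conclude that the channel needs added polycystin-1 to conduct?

Solution: Both dates lie near the usual expression window, so both could precede a slow response. Days here correspond to selection rounds, and current to the binder still too scarce to find. This channel is indeed undetectable then, possibly through slow surface accumulation, and you would infer a requirement that does not exist.

Keep this 90 ng dose and record on day 7, when wild type alone can give measurable current. Include same-age water controls and a 1:1 co-injection with dominant-negative D643K, which should suppress it. Test polycystin-1 on wild type too, since it can raise wild-type current while lowering the inward current of the tempting shortcut, the overactive F604P mutant.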